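"Uptake didn't fall, so the receptor isn't involved" can be a misreading when macrophages receive fucoidan to block scavenger receptors. Without serum, saturating doses also increase uptake of bare polymer particles. This unexplained increase may mask the blockade of protein-coated ones.

"The petal cells changed shape, so peroxide controls shape" is also premature. Repeated iodide treatment removes peroxide from Arabidopsis buds, but raises the petals' superoxide signal by an unknown route. Either change could be responsible.

Each treatment moves two things, while the interpretation allows for only one.

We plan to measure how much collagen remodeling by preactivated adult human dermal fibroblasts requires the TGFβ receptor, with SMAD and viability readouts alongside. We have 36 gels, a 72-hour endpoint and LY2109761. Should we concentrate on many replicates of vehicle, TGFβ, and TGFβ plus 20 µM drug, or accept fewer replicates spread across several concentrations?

The first design relies on one treated condition, where intended and unintended effects would merge however often it was replicated.

| Part | Macrophages | Petals | Fibroblasts |
|---|---|---|---|
| Reagent | Fucoidan | Iodide | LY2109761 |
| Meant to fall | Receptor uptake | Peroxide | Receptor signaling |
| Rises meanwhile | Bare-particle uptake | Superoxide signal | ERK activity |
| Readout | Total uptake | Cell shape | Remodeling |

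As in macrophages, the extra effect hides the blockade, so we would confidently underrate the receptor.

The dose response in these fibroblasts is U-shaped. Remodeling falls near 2 µM, but 20 µM induces it through MEK–ERK even without TGFβ, probably off target. SMAD stays silent and cells survive.

Choose the second design. Test vehicle and 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ, in triplicate. Estimate the receptor's contribution at the lowest dose that silences SMAD and suppresses remodeling without raising phospho-ERK or cell death.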